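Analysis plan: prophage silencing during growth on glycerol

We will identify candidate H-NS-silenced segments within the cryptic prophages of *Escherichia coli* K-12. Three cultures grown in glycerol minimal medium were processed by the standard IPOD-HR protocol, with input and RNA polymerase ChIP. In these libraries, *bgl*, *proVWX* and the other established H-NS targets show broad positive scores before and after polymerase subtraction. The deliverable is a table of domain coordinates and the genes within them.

Negative domains need calling when a silencer's complexes are depleted from the interphase, or when their sign is unknown. Here, established H-NS targets score positive in our own libraries, so conventional enrichment calling suffices.

We will smooth over 256 bp and 512 bp, then seed domains where the 512 bp track's median across at least 1,024 bp exceeds the 256 bp track's 90th percentile. Seeds will extend while the median stays above threshold, stopping at zero crossings. We will report reproducible, well-covered prophage domains with low polymerase occupancy.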